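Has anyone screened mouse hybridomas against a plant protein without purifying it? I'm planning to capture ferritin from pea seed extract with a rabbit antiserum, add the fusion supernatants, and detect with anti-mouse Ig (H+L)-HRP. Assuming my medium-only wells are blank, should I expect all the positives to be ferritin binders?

Check before assuming so. In screens capturing human B-cell IgM with goat antiserum, mouse IgM secretors score positive regardless of specificity, even after adsorption. That may not extend to your system, so run irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without extract.

If the IgM lights up, add protein G-HRP plates coated with F(ab')2 capture antibody. These lose all IgM signals, real binders included. Keep anti-mouse Ig alongside for better subclass coverage, isotype the hits, retest without extract, and send the extract-dependent IgG clones for specificity testing.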